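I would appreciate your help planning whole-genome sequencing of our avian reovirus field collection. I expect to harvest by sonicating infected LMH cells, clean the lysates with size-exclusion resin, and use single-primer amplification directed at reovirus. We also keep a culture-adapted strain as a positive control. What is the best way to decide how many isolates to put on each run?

The natural first move is to sequence the control and divide the run by what it needed. That can leave you badly short. Host nucleic acid remains after the resin, and field libraries can be only a few percent viral. A culture-adapted control can mask this, though the evidence covers only one vaccine strain.

First, add host rRNA depletion between extraction and reverse transcription. Bind DNA probes to chicken ribosomal and mitochondrial RNA, treat with RNase H, follow with DNase I, and recover the RNA on 2.2X beads. Do all of it, since the later steps may contribute. For roughly USD 2 a sample and two extra hours, your libraries will usually be more than half viral.

Then pilot several field isolates, including any that aren't plaque-purified, as those can still perform poorly. Try 200× mean depth, aiming for 30× on each segment:

Reads per isolate = 200 × 23,500 ÷ (usable bases per read × pilot viral fraction).

Verify that de novo assembly after host read removal recovers all ten segments. Divide the run's usable reads by the requirement of your weaker isolates, and pool that many.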